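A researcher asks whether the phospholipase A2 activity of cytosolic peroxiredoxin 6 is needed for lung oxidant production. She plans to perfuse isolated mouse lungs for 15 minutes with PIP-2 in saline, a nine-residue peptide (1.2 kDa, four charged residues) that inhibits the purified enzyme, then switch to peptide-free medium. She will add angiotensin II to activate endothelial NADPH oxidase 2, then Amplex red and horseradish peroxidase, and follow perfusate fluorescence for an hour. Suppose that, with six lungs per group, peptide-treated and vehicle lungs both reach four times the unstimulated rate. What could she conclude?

She could conclude only that PIP-2 given in saline did not reduce the response. The result would not show that the phospholipase activity is unnecessary, because the peptide probably never reached the enzyme.

Peroxiredoxin 6 is in the cytosol, and a 1.2 kDa peptide with four charged residues will cross plasma membranes very poorly without a carrier. Inhibiting the purified enzyme involves no such barrier. Little would enter in 15 minutes, anything endocytosed would mostly remain in vesicles, and the switch to peptide-free medium would wash away the rest before stimulation. Both groups would therefore be expected to show the same fourfold rise whether or not the activity is required, and more lungs would not help.

She should deliver PIP-2 in liposomes, with empty liposomes and a scrambled peptide as controls, and confirm that the enzyme's phospholipase activity falls in the treated lungs. Lungs from mice carrying a phospholipase-inactive mutant would provide an independent test. Unchanged oxidant production would count against a requirement only once inhibition had been demonstrated.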